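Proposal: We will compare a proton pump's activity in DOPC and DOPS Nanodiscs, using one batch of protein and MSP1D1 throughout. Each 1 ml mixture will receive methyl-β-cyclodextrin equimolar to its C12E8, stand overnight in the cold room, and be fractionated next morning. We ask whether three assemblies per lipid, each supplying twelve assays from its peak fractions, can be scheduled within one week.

Review: Batch variation would be the usual objection, but a single stock of each protein serves both arms.

The schedule assumes that a long wait makes up for a low temperature. That is doubtful wherever a fast step sets the deadline for a slower one. Once the agent keeping the parts mobile has gone, further hours may do little to repair what formed badly.

Cyclodextrin probably sets such a deadline by taking up detergent faster than cold lipids exchange. With either of your lipids, empty discs come out scarcer and more heterogeneous in the cold. The loss for pump-loaded discs isn't known, but your peak fractions may not cover twelve assays, and replicates would repeat the same handicap.

Please drop the overnight step. Staying above the lipids' transition temperatures is not enough with this method, and assembly should be short and warm. Equilibrate each mixture at 30 °C for 5 minutes, mix in the cyclodextrin in one addition, and allow 15 minutes. Only then cool to 4 °C for centrifugation and size exclusion. Pilot one assembly per lipid, confirming that resolubilised pump retains its turnover, and use those yields to set the number of assays. Each assembly can then be fractionated on the day it is made.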